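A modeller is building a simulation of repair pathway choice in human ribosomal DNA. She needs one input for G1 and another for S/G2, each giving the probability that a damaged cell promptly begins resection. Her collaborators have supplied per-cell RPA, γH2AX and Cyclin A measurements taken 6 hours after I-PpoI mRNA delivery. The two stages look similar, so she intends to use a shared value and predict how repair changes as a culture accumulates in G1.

Start with what a fixed cell records. Assuming RPA stays visible once acquired, the positive fraction of damaged cells in stage g at time t is:

F(g, t) = P(g) + D(g, t).

Here P is the fraction that responded promptly, and D is the fraction that became positive afterwards. The simulation needs P, but imaging supplies the sum. In G1, P is small and D grows from around 4 hours. Similar sums at 6 hours can thus conceal very different values of P, and a shared input would overpredict prompt resection in G1-rich cultures.

To isolate P, measure while D is negligible. She should request fixations at 0, 1, 2, 4 and 6 hours, with nucleolar RPA scored against inactive nuclease. She should then estimate each P from the early samples, typically at 2 hours, once γH2AX is comparable between stages and S/G2 RPA is clearly above background.

The later G1 rise needs its own term, fitted for this cell line. It may reflect persistent breaks from recutting, but these curves cannot exclude intrinsically slow resection.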